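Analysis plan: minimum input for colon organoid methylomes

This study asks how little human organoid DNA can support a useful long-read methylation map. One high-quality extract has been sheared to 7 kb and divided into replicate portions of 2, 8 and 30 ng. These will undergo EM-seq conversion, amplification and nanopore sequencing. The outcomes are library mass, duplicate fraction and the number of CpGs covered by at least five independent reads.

Default denaturation could make us overestimate the input required, because 85 °C with 20% formamide lowers yield, probably through strand breakage. Each protected sample will therefore be eluted in 6.6 µL, brought to two-thirds formamide with 13.4 µL, held at 80 °C for 10 minutes and promptly chilled. APOBEC needs no intervening purification, so reagents will be added directly to 100 µL. As improved complexity remains tentative, additional 2 ng portions will receive the default treatment with identical PCR cycles. Reads will be downsampled equally before we compare duplicates and coverage.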